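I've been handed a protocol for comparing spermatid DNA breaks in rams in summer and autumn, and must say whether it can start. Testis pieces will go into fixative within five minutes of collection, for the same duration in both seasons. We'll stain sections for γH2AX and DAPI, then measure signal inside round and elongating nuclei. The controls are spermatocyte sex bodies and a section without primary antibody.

The first thing anyone would raise is damage arising after collection, but prompt, uniform fixation takes care of that. I'm more interested in the assumption that a nuclear outline contains only nuclear signal. Where a second structure lies closer than the optics can resolve, whatever sticks to it gets added to the reading.

Ram spermatids build an acrosome directly on the nucleus. If our antibody labels it, I'll overestimate breaks, and a seasonal shift in acrosome shape or in the stages sampled could turn into a story about summer heat damaging DNA. The controls wouldn't stop me. A section without primary says nothing about where the primary binds, and an antibody can stain sex bodies correctly while staining something else as well.

Acrosomal cross-reaction of anti-γH2AX is only a possibility even in mice, where labs differ over whether round spermatids show it. I can't assume that it occurs in sheep, or that it doesn't.

I'll hold the main run until I've examined normal ram testis with peanut agglutinin, trying about 5 µg/mL and confirming that it outlines the acrosomes. I'll use single stains to exclude bleed-through, then take stacks at 0.3 µm spacing and view each stage orthogonally. Elongating nuclei should have some true γH2AX from remodeling, so I'll match steps and look specifically for signal that copies the acrosome's shape. Stages showing it will be scored after subtracting an acrosome mask widened by our measured blur, and all others will keep the full DAPI mask.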